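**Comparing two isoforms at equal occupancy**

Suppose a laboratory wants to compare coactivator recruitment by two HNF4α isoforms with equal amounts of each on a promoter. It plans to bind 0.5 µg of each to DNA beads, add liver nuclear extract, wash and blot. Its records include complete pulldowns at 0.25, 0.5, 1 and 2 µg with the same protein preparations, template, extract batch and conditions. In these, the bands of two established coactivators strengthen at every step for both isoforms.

The customary design matches the loading of the two proteins, and its weakness is the assumption that more factor recruits more coactivator. Recovery can turn downward even before the DNA is full and despite removal of unbound factor. If one isoform has passed its peak at the shared input, it can look falsely weak.

Here, however, recovery is still climbing for both isoforms beyond the planned 0.5 µg, under the very conditions to be used. Neither is overloaded, so the matched design is sound and the laboratory should proceed.

Run three independent pulldowns, each with a no-factor control, and place the isoforms side by side on one gel. Verify equal occupancy after the last wash with an antibody to a shared epitope. Use a protein that binds the DNA beads independently of HNF4α as the loading control. Report absolute recovery together with (coactivator signal − no-factor signal) / retained factor. A reproducible difference can be read as a difference in recruitment at that occupancy, although it is not a measurement of affinity.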